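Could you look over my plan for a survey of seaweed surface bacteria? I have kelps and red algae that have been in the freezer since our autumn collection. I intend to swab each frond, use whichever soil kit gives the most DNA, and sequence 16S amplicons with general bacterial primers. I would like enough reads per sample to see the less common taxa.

Replace the swabs with a wash. Swabbing ruptures algal cells, whose chloroplast DNA then consumes reads you need for rare bacteria. Shake thawed pieces for two hours in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover (BFR Peroxyvir). Clear debris at 300 × g for 15 minutes, then pellet bacteria from the supernatant at 10,000 × g for 10 minutes. Extract without beads, since soil kits can carry over more chloroplast DNA. For kelp, choose inhibitor removal over yield. Few species have been tested, so check chloroplast fractions in a pilot.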